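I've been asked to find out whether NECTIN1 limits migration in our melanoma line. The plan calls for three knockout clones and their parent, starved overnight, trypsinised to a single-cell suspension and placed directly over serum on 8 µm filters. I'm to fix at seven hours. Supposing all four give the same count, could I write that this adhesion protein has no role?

That would be a broad claim resting on one rather artificial starting state. If a part is idle under the test conditions, taking it away changes nothing, whatever it does elsewhere. I'm reminded of the peptide that unhooks a sodium channel from its anchor. It looks inactive in resting neurons and lowers current in sensitised ones, probably because that is when anchoring matters.

Would NECTIN1 be idle here? It restrains cells through junctions, and I'll have just destroyed them. The parent could get through the filter before they re-form, behaving like a fourth knockout. Agreement among clones wouldn't help, since the inflated count is the control's. I could say only that freshly dispersed cells migrate alike.

So the junctions have to come before the gradient. I'll seed about 120,000 cells/cm² and do the starvation on the filters, 12 hours with no serum in either chamber, then shift the inserts to 10% serum without disturbing them. I'll run unsettled cells alongside, starved equally long. A negative goes in my report only if a spare parental insert shows α-catenin along cell borders at transfer.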